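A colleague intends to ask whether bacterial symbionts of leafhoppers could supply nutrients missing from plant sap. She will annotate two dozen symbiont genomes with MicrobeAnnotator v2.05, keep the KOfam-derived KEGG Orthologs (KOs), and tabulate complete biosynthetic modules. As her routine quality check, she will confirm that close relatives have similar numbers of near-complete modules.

Her quality check would miss the main weakness. For profiles lacking a bit score threshold, this software accepts hits regardless of score. Roughly one module in eight gains completeness, yet the near-complete total hardly shifts. A symbiont could be credited with a short pathway because of one poor match.

She should cross-reference her calls with the KOs that have no threshold in her KOfam release, examine the e-values and exclude those calls. She should then rebuild the table, giving each protein its accepted hit with the smallest e-value. Exclusion also sacrifices any true members, so a reduced module remains an open question and is no evidence of gene loss.

For other profiles, she should retain passing hits and recover near misses. An unannotated protein earns a KO when all its raw hits with e-values at or below 1e-5 and at least half the threshold score name that KO. Such calls carry less support than standard ones.

I would approve the plan with these changes, provided that nutritional claims resting on short modules or recovered calls get alignment, domain and gene neighborhood checks.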